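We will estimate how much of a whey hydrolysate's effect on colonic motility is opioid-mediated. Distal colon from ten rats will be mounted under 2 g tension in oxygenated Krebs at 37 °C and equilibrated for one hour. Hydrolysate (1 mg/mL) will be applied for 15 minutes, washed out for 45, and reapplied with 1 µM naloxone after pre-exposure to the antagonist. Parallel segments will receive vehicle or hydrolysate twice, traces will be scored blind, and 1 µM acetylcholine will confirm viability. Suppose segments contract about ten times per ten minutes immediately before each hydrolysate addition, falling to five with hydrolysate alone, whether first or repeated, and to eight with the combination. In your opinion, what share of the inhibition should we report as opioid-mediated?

Let's put the numbers on the board. With hydrolysate alone, we go from ten contractions to five, a loss of five. With naloxone present, we go from ten to eight, a loss of two. Naloxone therefore prevents three of the five lost contractions, and we need to see whether anything else could account for those three.

Could naloxone simply speed up the colon, for instance by lifting endogenous opioid tone? It would need to add about three contractions per ten minutes to explain the whole rescue. But we count immediately before each hydrolysate addition, which for the combination means after naloxone pre-exposure, and the rate is still ten. An independent effect of that size would have shown up there, so we can set it aside.

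Could the second response be smaller because the tissue has desensitised, or because washout was incomplete? Our parallel segments answer that. They return to ten and fall to five again on repeat exposure, so order does not explain the eight.

Then we ask whether 1 µM naloxone blocks the right amount. It is competitive, so a strong enough agonist could partly overcome it, leaving some opioid action in the remainder. However, this concentration is hundreds of times its dissociation constant at mu receptors and comfortably above those at delta and kappa receptors, while whey opioid peptides are generally weak agonists. We expect little escape, and little off-target action at this concentration. We just cannot name the receptor subtype, or say whether the peptides act directly or release endogenous opioids.

So we should report about 60% of the frequency inhibition as opioid-mediated, defined as naloxone-sensitive, at 1 mg/mL hydrolysate. That comes from (5 − 2)/5, with inhibition falling from 50% to 20% of baseline. The remaining 40% is naloxone-resistant under these conditions.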